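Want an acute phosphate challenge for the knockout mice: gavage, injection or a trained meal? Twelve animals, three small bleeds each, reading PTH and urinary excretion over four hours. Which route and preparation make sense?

Use gavage, which gives a known dose at a known time and includes intestinal absorption. I'd start with 0.25 M sodium phosphate, about four parts dibasic to one part monobasic, pH 7.4, at 10 mL/kg. That delivers 2.5 mmol/kg, or 77 mg phosphorus/kg. Use sodium-matched saline, about 0.45 M, as the control. Pilot it in two mice, and halve the dose if the knockout may clear phosphate poorly, watching for hypocalcaemic tremor.

Habituate them to handling for several days, then fast for four hours with water, always at the same time of day. Bleed from the tail at baseline, 30 minutes and two hours, since PTH rises early. About 40 microlitres each keeps a 25 g mouse below 10% of blood volume, but check your PTH kit's requirement, as you may only manage single wells. Chill, spin and freeze promptly, using heparin if you also want calcium, and measure phosphate too.

Collect baseline urine, then zero to two and two to four hours on a hydrophobic surface. Catch voids during handling, and report phosphate/creatinine because recovery will be incomplete. With twelve mice, cross over phosphate and saline two weeks apart, including wild-type littermates.

Intravenous injection, around 0.5 mmol/kg given slowly, is better for isolating renal handling if the knockout affects absorption. A trained meal suits postprandial questions, but intake and timing vary more.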